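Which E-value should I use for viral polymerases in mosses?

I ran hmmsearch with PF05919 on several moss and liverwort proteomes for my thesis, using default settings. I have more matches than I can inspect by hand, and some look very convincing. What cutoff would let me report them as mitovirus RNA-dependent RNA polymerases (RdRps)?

Most people would tighten the E-value first, but that is unreliable here. PF05919's source alignment has included reverse transcriptase (RT) relatives, so ordinary plant maturases can match strongly.

Download that alignment, make a tree, and locate the RdRp and RT groups using well-characterized members. If both are present, run hmmbuild on each and score all your hits against both models. Keep proteins whose RdRp bit score exceeds their RT bit score, leaving near ties unresolved. If your release contains only RdRps, skip the split but still compare your hits against RTs.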